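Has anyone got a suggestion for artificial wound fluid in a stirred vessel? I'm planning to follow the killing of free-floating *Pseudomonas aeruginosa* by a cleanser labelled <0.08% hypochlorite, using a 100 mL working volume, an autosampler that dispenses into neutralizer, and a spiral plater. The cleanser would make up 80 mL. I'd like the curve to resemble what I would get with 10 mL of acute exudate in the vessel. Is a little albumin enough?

Kill curves for dilute hypochlorite depend heavily on the accompanying organic matter, and two loads with similar total protein can give quite different curves. In suspension tests of this strength of cleanser, a 0.3% albumin stock yields around 3–5 log10 more killing than equally diluted acute exudate. A stock of 3% albumin and 3% erythrocytes yields too little, although its protein content looks right.

You get much closer by delivering the cells in peptone broth. Weigh out 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, set the pH to 7.2 and sterilize. Stir 10 mL of bacteria suspended in this with 10 mL of 3 g/L bovine serum albumin for two minutes at room temperature. Then pour in your 80 mL of cleanser, which brings peptone to 2 g/L and albumin to 0.3 g/L. Have the autosampler draw at 1, 5 and 15 minutes.

The approximate match comes from EN 13727-style suspension tests, so preserve their 1:1:8 proportions in your vessel and run it with the broth inoculum.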